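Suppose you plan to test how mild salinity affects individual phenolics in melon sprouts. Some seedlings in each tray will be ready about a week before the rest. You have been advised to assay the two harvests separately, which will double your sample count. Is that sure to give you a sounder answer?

Yes, it keeps a change in the proportions of the harvests from passing as a change in their chemistry. Late melon sprouts average roughly fourfold the hydroxycinnamic acids of early ones and a quarter of the hydroxybenzoic acids. Salt can increase the late fraction, so a combined sample can shift while neither group changes. Splitting has not been tested head to head against pooling, and a weak salt response may still go undetected.

1. Cut only sprouts with fully expanded cotyledons, so that visible stage is constant.
2. Bag each tray's early and late harvests separately. This matters most, because they generally differ by more than mild salt changes them.
3. Record the count, weight and day of each harvest, since salt can alter shares and timing.
4. Assay each bag by itself, because a compound may rise in only one cohort.
5. Fit salt, cohort and their interaction, with tray as a random effect, because two harvests from one tray are related.
6. Judge salt by comparing early with early and late with late, and report both comparisons with the cohort shares.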